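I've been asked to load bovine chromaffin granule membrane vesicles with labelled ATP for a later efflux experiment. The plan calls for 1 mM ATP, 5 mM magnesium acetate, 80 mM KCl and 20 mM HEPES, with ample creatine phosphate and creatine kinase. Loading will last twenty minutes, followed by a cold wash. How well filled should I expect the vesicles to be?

The obvious fear is that the proton pump will exhaust the ATP, but the regenerating system covers that. I'm less comfortable with a salt present at eighty times the substrate concentration, with no alternative tried. At such an excess, even feeble interactions can govern a process. Microbiologists meet this when concentrated MES, added simply to hold pH, cuts the lipopeptide yield of Bacillus cultures, possibly through the buffer itself or an impurity.

My candidate is chloride, and my yield is trapped ATP. I should expect almost no pump-driven loading. Worse, label that associates with the vesicles independently of the pump could pass for a modest load, and we'd follow its loss as though it were the efflux we wanted.

That forecast rests on what is known about these vesicles. With 1 mM ATP they work best near 5 mM chloride and barely at all beyond 50 mM. More ATP shifts the optimum upward, through some unidentified mechanism. Most of the potential remains at high chloride, and boosting it with nigericin won't rescue loading.

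I'll cut KCl to 5 mM and replace the rest with potassium acetate, avoiding the inhibitors sulfate, phosphate and phosphoenolpyruvate. I'll verify loading against a bafilomycin blank. If we later raise ATP to 4–8 mM, I'll retitrate chloride around 10–20 mM.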